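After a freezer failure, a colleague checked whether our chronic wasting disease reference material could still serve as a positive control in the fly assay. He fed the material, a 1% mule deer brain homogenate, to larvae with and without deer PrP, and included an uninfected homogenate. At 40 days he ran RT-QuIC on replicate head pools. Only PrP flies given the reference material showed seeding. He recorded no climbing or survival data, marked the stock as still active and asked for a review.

His conclusion is sound. The missing behavioural records would matter if he had been testing blood or a blood fraction. Those inocula can cause premature climbing failure and death in PrP flies while head RT-QuIC stays blank, so they have to be assessed by phenotype against matched controls. This stock is concentrated brain, which is expected to generate detectable seeds in these flies, and he chose a suitable readout.

His controls also address the main alternatives. Negative heads from flies given uninfected homogenate argue against spontaneous reactions. Negative heads from exposed flies without PrP argue against material simply persisting from the larval meal. Before signing off, I would make the routine checks that the plate controls passed, that the usual threshold and cutoff time were used, and that the independent pools agreed. He has no need to repeat the experiment with climbing tests.

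The stock can return to use as a qualitative positive control for brain samples. His record should state the dilution tested, since activity at one dose does not show that the titre is unchanged.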